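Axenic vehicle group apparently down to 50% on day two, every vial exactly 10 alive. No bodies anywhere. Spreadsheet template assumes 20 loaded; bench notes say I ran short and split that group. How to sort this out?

Your flies are almost certainly all alive. Exactly 10 in every vial, no bodies and a note that you split the group all point to vials loaded with 10. The template is dividing by 20, so 100% survival shows as 50%. Real deaths or escapes would hardly be that even.

To put the record straight:

- Check the vial labels and any day zero or day one counts against your notes. The number of vials times 10 should match the flies you had available, if you wrote that down.
- Add a column for the number loaded per vial, enter 10 for these, and point the survival formula at it. Check whether any other group was loaded short too.
- If the sheet calculates deaths by subtraction, make sure the 10 phantom deaths per vial disappear, including from anything exported to Prism or R. Don't enter them as censored, since those flies never existed.
- Leave a dated comment, such as "Starting n corrected from template default of 20 to 10 per vial; group split at setup, see bench notes." If the 10 is inferred from today's count, say so.

Then carry on with the experiment, keeping the vials as they are. Combining them now would add handling to one group, risk contamination and cost you replicate vials. Kaplan-Meier curves and log-rank tests cope with unequal group sizes, though you lose some precision if the total is smaller than planned.

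The one caveat is that this group is housed at 10 per vial while the others are presumably at 20. That is probably a minor difference in a short assay, but report it, and match densities in the repeat, especially if your conclusion rests on a small difference from this control.

For next time, leave the starting count blank in the template so it has to be entered at loading. If axenic flies run short again, load every group at the same lower number.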